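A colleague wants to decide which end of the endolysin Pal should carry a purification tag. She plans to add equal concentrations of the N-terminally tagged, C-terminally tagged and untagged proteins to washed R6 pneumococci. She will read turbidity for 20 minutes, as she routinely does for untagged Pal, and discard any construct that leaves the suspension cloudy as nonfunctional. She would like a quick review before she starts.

Twenty minutes could mistake a slow construct for a dead one. Without reductant, Pal mutants lacking non-catalytic cysteines barely lyse pneumococci for an hour or more, then clear them rapidly, and at least one roughly matches wild-type killing by three hours. That behaviour isn't established for tags, so she should check by following any flat construct for three hours beside enzyme-free cells. A late fall well below that control reveals missed activity. She should report flat curves as no lysis at that dose and time, and choose the tag by comparing lag and maximal rate separately.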